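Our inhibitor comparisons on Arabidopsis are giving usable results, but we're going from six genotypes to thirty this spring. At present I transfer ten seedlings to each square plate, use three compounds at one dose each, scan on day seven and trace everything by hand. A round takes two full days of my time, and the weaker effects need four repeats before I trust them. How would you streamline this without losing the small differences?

I'd automate the tracing first, then change the layout so that each round tells you more. Keep the transfer step, because choosing uniform seedlings removes germination differences that could swamp your weaker effects.

Mark the root tips at transfer and scan several plates at once in a fixed frame, at 600 dpi against a dark background, with printed ID labels. Try SmartRoot for assisted tracing, or train RootPainter for more automatic measurement. If the roots are fairly straight, just clicking the mark and final tip in Fiji may be quickest. Check your choice against about 50 roots you've already traced, including treated ones, since curling makes straight-line measurements read short.

Put three test genotypes and wild type on each plate, with three seedlings each, and shuffle partners and positions between plates. Spreading a genotype across plates usually buys more precision than adding neighbours on one. Thirty genotypes then take ten plates per treatment, so three compounds plus a shared solvent control, in triplicate, come to 120 plates. Run that as three complete blocks of 40 on separate days, each with fresh plates and every genotype and treatment represented.

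Analyse log growth in a mixed model, testing the genotype-by-treatment interaction with block and plate as random effects and controlling the false discovery rate. Before committing, subsample your existing data to see whether nine roots per combination would flag your known weak effects, and add blocks if not. Then give only the promising and borderline lines your full four repeats, using a generous cutoff for that shortlist.

Keep one dose per compound, near half-inhibition of wild type, and save dose curves for the hits. If a compound is poorly soluble, as rapamycin is, mark wild-type tips daily in one run and compare each day's growth with the solvent control's. Inhibition that fades early gets diluted in a seven-day total, so in that case score all lines while the compound still acts. If transfer remains the bottleneck, grow seedlings on nylon mesh strips and move a strip at a time, after checking that the drug response holds. Start bulking all thirty lines together now, because seed age and parental conditions can mimic small genetic differences.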